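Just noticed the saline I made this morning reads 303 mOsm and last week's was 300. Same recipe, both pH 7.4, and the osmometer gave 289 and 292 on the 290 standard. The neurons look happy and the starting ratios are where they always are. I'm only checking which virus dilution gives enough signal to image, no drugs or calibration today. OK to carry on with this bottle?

Yes, carry on with this bottle. The 3 mOsm difference is only 1% and matches the spread between your two readings of the standard, so the batches are effectively indistinguishable. Healthy neurons and your usual starting ratios support that.

For the virus comparison, keep illumination, exposure and gain the same across dilutions, and choose the most dilute one that gives enough cells comfortably above background in both channels.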